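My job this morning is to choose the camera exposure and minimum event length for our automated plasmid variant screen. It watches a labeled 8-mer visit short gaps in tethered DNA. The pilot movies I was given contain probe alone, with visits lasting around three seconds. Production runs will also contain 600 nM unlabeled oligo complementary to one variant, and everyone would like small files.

I can't base the settings on three seconds. That much complement may shorten visits substantially as well as block vacant gaps, toehold or no toehold, so slow frames could lose real events.

I'll request fast movies at 0, 100, 300 and 600 nM, separately for matched and one-mismatch oligos, and measure dwell distributions and localizations per molecule. I expect both dwell and counts to fall, especially with the match. Exposure and event cutoff must sit well below the shortest fitted lifetime. Reports from other labs vary, so these movies will also check whether shortening happens here.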